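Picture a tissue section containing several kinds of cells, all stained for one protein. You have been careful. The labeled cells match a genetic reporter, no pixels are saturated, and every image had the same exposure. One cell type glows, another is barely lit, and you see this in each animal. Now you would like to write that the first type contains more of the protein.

What have your controls established? They tell you which cells are positive. Two antibodies can both pass that test, yet the same cell can be dim with one and bright with the other. Perhaps fixation or a binding partner hides an epitope in certain cells. The evidence is thin, and we know neither the cause nor the frequency. But such a bias would recur in every animal, and even ranks would be unsafe.

So check your own tissue. Add a second antibody from a different host, ideally recognizing another part of the protein. Outline cells with an unrelated marker and subtract background. Divide each positive cell's signal by that antibody's field median, take log2, and subtract one antibody's value from the other's. If this score differs by one between cell types, your reagents disagree twofold.

Then make your biological comparison twice, once per antibody. Do they point the same way, with little disagreement relative to the effect? If so, your claim is stronger. Otherwise, write "more intensely labeled with this antibody" and find another way to measure abundance.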